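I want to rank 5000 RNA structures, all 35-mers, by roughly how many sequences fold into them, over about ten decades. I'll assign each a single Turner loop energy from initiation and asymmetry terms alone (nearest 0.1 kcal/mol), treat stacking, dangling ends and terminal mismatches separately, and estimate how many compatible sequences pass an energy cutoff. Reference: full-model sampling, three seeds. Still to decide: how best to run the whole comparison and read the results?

The obvious approach is to run both methods on the same 5000 structures, compare log set sizes, and take strong rank agreement as support for the fast estimate.

One thing could undo that. Each loop loses its sequence-specific terms, such as special hairpin bonuses and the tabulated energies of small internal loops, so errors might build up and misplace loop-rich structures. They would need to reach a few decades to disrupt a rough ranking across ten. A 35-mer has little room for that, since every extra loop needs another helix, and most foldable structures will have only about two to four loops. Stacking, mismatches and dangling ends, which carry much of the sequence dependence, are already handled separately. Allowing roughly 0.5 to 1 kcal/mol of remaining error per loop gives about 1 to 2 kcal/mol overall, or somewhat more if all errors share a sign. Stacking energies vary by several kcal/mol among compatible sequences, so that shift should typically change the count passing the cutoff by about a decade or less, with larger effects in the extreme tail. This will swap near neighbours while preserving the broad order. Rounding to 0.1 kcal/mol is smaller still.

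For the run, use the same Turner parameter set, temperature, dangling-end treatment and lone-pair rule in both methods. Fix the cutoff beforehand, or tune it on a separate subset. Average the three reference estimates, keep their spread as the measure of sampling noise, and record failed searches as missing values. Plot predicted against reference log10 size, and report Spearman correlation, slope, mean offset and typical error in decades. A constant offset doesn't affect ranking, and structures separated by less than the scatter should be read as ties.

The simple plan holds: one energy per loop is adequate for this coarse ranking, and the comparison can go ahead as designed.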